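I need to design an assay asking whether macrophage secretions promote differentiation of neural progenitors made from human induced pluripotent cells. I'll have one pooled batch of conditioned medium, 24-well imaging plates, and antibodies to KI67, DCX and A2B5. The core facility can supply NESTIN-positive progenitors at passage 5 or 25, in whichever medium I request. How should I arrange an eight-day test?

All the attention so far is on the stimulus, with the recipients' medium and age left to convenience. But those choices can decide which responses are visible. An assay may report a change in growth faithfully and still be unable to report a change in identity.

If I order badly, I could see fewer KI67-positive cells, no extra DCX or A2B5, and underestimate what macrophages do. NESTIN would give no warning, because having a progenitor marker doesn't establish responsiveness.

The nearest guidance concerns embryonic stem cell-derived neural stem cells exposed to monocyte medium. There, Neurobasal/B27 can hide differentiation while division still slows, and extended passage can eliminate the glial response. With thin evidence, no mechanism, and different cells on both sides, I can only suspect that it carries over.

I'll request passage 5 and make KnockOut DMEM/F-12 with 2% B27 my starting medium, with Neurobasal/B27 as the comparison. Each gets three doses up to 25%, equivalent cell-free controls and a known inducer. Across independent runs, I'll test the interaction between conditioning and base, and believe flat markers only if they stay flat in both while the inducer raises them.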